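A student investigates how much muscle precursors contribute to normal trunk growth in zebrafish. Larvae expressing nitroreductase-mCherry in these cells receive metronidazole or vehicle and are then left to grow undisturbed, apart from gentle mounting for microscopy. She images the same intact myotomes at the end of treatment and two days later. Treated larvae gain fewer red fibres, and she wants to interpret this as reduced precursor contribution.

1. The myotomes were never wounded. Why does that matter?

Fibres can turn transiently red without fusion when ablation is combined with injury, probably by absorbing mCherry from dying cells. Intact fibres are not known to do this, so she has no such class to exclude.

2. How should she score the images?

She should count fibres newly red since the first image and compare gains per larva between groups.

3. Is her interpretation reasonable?

Yes. New label here can be read as precursor fusion, so a smaller gain indicates less contribution to growth.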